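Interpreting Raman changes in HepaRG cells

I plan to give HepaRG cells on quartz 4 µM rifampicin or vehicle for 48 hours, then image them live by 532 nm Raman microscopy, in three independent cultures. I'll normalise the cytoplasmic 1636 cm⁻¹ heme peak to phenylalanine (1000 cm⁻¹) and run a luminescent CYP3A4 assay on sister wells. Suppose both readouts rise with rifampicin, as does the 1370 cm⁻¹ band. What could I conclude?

Rifampicin is coloured and has ring vibrations in this region, so could you be seeing the drug itself? At 4 µM it is far below the roughly millimolar levels needed for ordinary Raman detection. Cellular uptake and some enhancement from its absorption near 475 nm narrow that gap, but 532 nm lies on the tail of that absorption, whereas it excites heme's Q bands directly. The drug would also bring its own pattern of bands, while 1370 and 1636 cm⁻¹ are the characteristic pair for oxidised, low-spin heme, the main resting state of many cytochromes P450. A meaningful contribution from rifampicin is unlikely.

The sister wells independently show increased CYP3A4 activity, as expected after 48 hours of pregnane X receptor activation. You could conclude that rifampicin induced CYP3A4 and that the increased heme signal relative to protein very probably reports P450 induction in the live cells. The Raman bands reflect the pool of such heme proteins, and the luminescent assay identifies CYP3A4 as a contributor.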